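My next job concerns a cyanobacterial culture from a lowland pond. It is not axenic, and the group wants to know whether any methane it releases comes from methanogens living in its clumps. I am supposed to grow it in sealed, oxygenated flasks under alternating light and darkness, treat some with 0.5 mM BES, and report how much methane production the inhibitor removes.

The word "removes" assumes the direction of the result. That same dose pushes net production up in about one in three incubations of oxygenated mountain lake water. I do not know whether this carries over to a pond culture. One unproven explanation involves stress on photosynthetic bacteria, which gives me a reason to check. If stimulation happens here, it could cancel real inhibition and make me overlook methanogens.

The most useful addition is a direct search for them. I will harvest cells, clumps included, at setup and at the last time point, and measure mcrA and methanogen 16S rRNA genes and transcripts. Both harvests matter because expression can die away during incubation. This will not tell me how fast they make methane.

For rates, I will use three treated and three untreated flasks, sampled every 12 hours for 96 hours so that an early dip does not mislead me. I will repeat the run on several dates.

I also want the paired treatments in wrapped flasks, to learn whether any response needs light, and in culture liquid passed through a 0.22 µm filter. Extra methane in that filtrate would point toward chemistry outside cells.

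If another source seems likely, I will set dark and high-light flasks, at 500 µmol m⁻² s⁻¹, beside the BES ones and compare carbon isotopes and transcripts. The chlorophyll synthesis enzyme DPOR is worth including, though the evidence linking its transcripts to these treatments is slender. Concentration alone will not do, because light also slows methane oxidation. I need gas, isotopes and transcripts to move together.

Should BES increase production, I will report the increase and give no methanogen share. For a flat or lower rate, I will check the markers first. I will credit methanogens when expression accompanies a decrease, and search elsewhere if methane appears without their markers at either harvest.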